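Must a strong detergent remove every protein that isn't crosslinked to RNA or touching it? Empigen strips loose partners, but the exon junction complex locks around the strand, so even an indirectly attached subunit still pulls RNA down. An assembled structure can withstand conditions that seem certain to erase its signal.

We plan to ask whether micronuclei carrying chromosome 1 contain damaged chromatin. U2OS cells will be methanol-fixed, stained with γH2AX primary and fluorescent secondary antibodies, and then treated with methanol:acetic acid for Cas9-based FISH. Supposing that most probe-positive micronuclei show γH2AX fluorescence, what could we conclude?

This signal also gets assembled before a harsh treatment. The acid stands where the detergent did, and the antibody layers where the complex did. Someone assuming that nothing specific could remain would dismiss real damage as background. No comparable lock is established here, though the antibodies may precipitate in place.

The fluorescence can be genuine. Methanol:acetic acid largely destroys histone staining if used beforehand, yet completed staining can persist with no crosslinker, retaining focus counts while contrast and colocalization may weaken. Findings differ among laboratories, and micronuclei need their own check. Compare the fraction of all micronuclei that stain after methanol alone and after the whole procedure, including a control without primary antibody. If the fractions agree and that control is dark, conclude that these micronuclei carry the damage mark.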